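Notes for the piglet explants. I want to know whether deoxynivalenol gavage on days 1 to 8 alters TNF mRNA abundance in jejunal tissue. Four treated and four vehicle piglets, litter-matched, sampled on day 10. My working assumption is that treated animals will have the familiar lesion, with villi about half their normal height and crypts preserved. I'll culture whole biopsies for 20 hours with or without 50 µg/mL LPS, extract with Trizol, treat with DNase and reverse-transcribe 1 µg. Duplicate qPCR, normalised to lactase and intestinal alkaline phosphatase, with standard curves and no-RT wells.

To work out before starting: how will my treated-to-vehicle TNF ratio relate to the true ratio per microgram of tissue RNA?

The normalised result equals the true TNF ratio per microgram divided by the treated-to-vehicle ratio of the reference transcripts. It is accurate only if those references stay constant per microgram.

Lactase and intestinal alkaline phosphatase are both products of differentiated villus enterocytes. Halving villus height while preserving crypts reduces those cells' share of whole-biopsy RNA, so both references should fall. Loading 1 µg does not restore the cell mixture, standard curves correct only amplification efficiency, and agreement between the two references would give false reassurance. Villus loss during 20 hours of culture could add further distortion.

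The measured ratio will therefore most likely overestimate the true ratio. As a rough estimate, a 30 to 50% fall in the references would inflate it 1.4 to twofold, making unchanged TNF look induced or hiding a decrease. This applies with or without LPS, although it largely cancels in each piglet's own LPS fold response if LPS leaves the references unchanged. Normalise instead to broadly expressed genes such as RPL4, TBP and YWHAZ, after checking their stability per microgram across groups, and keep lactase and alkaline phosphatase as indicators of the lesion.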